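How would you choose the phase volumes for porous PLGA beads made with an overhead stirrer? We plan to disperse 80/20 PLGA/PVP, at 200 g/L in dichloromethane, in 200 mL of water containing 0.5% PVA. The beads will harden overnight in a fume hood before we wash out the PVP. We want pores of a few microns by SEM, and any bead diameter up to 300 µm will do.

The usual objection is that a stirrer makes coarser droplets than a homogenizer, but your generous size limit leaves room for that.

I'd think harder about any setting chosen to make a step finish as fast as possible. Such settings often overshoot, because the extra push brings a second effect that works against you. When lysine hydrochloride is used to quench glutaraldehyde, for example, a large excess forms the coloured product more slowly than a middling dose, probably owing to the accompanying salt.

Here the tempting excess is water, enough to dissolve all the dichloromethane and harden the droplets before PVP escapes. The likely cost is that PVP domains solidify while minute, so I suspect you'd get very fine pores and blame the stirrer.

In homogenized batches of this blend, staying below saturation, around 1–1.5% v/v, undershoots. Pores are submicron at 1% oil to water, micron-scale at 2–2.5%, and small or missing from 3%. The evidence is limited, and different mixing may move that window, so treat 4 mL of oil as a first guess. Make batches with 3, 4, 5 and 6 mL, holding stirring and evaporation constant. Measure several beads from each, and extend the series if the largest pores fall at either end.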